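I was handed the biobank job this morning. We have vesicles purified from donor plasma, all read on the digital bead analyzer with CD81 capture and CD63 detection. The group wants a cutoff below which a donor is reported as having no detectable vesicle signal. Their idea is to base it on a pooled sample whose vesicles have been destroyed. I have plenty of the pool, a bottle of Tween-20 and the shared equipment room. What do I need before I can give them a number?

I should make the baseline by sonicating the pool for about 20 minutes, chilled and detergent-free. Tween-20 at 15% could nearly triple its reading, probably because the pieces still carry both proteins, and my cutoff would then exclude real positives.

That behavior is thinly documented, so I'll try 0, 5, 10, 20 and 30 minutes at equal input, computing (sonicated − blank)/(untreated − blank). The earliest time that plateaus near zero gives me the material for setting the cutoff. I'll also check by single-protein assays that both antigens survive.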